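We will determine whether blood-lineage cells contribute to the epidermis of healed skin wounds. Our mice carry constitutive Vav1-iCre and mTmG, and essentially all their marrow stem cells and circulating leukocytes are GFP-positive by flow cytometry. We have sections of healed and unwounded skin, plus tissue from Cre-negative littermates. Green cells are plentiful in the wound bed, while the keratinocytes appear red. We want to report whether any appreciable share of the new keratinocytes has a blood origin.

We will score the existing sections and interpret the counts directly. Comparing reporters matters when Cre activity is limited, as after a short CreERT2 pulse. Alleles at Rosa26 can then differ by over an order of magnitude, which is why mTmG can miss Wnt2-CreERT2 descendants that the less bright R26R-EYFP reveals. Our Cre acts continuously, and the source population is already essentially fully labeled. There is no substantial unrecombined pool to conceal a fate.

We will stain systematically spaced sections for keratin 14, CD45, and nuclei, setting GFP thresholds on Cre-negative tissue. Confocal stacks will separate keratinocytes from the Langerhans cells and T cells between them. For each mouse, we will divide GFP-positive, keratin-positive, CD45-negative cells by all keratin-positive cells scored, keeping healed and unwounded skin separate. Any candidates will be checked with a second epithelial marker.

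If none is confirmed, we will state the numbers of animals and cells examined and conclude that blood-lineage cells supply no appreciable share of keratinocytes in this wound model.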